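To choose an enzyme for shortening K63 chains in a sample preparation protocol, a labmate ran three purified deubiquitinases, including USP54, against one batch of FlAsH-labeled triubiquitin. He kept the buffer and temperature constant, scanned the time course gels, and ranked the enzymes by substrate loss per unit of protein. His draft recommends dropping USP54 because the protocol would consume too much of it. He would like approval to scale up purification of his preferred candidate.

These gels cannot justify dropping USP54. Its activity is reduced by FlAsH, so the ranking may penalize it for a dye that the real samples will never contain. Sharing a substrate does not cancel the bias, because the other enzymes need not respond to the dye equally. Nor can the ranking be rescaled, as the size of the effect is uncertain.

The most useful next step is to repeat the ranking on unlabeled K63 triubiquitin. Stain with Coomassie, fit the intact fraction to exp(−k_obs·t), and compare the apparent rates at matched enzyme concentrations. Those rough values may be enough to settle the choice.

If he also needs fluorescence to see which bond is cut, he should make chains with a single C-terminal cysteine on the proximal ubiquitin, couple TAMRA–maleimide to it, and remove the leftover dye. For each candidate, he should confirm that these chains disappear as quickly as unlabeled ones before optimizing the dose. The estimate of how much protein to purify should come from the new measurements.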